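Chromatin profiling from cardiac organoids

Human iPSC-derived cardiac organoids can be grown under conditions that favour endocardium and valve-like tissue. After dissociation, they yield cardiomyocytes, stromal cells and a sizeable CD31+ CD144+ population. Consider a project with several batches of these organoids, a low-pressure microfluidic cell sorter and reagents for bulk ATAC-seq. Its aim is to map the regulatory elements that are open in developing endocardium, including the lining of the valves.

A map made straight from the CD31+ CD144+ population would assign vascular enhancers to endocardium. Both subtypes carry these markers, and accessible DNA from any vascular cells enters the same library. Vascular peaks appear, while true endocardial peaks are weakened. Deeper sequencing cannot tell which cells supplied the reads, so the subtypes should be separated before nuclei are prepared.

1. Build a panel of a viability dye, CD144, LEPR and CLDN5. LEPR is enriched in endocardium, including valve endothelium, whereas CLDN5 marks vascular cells. NPR3 is unsuitable because it would retain chamber endocardium and lose the valve lining. CD31 may be omitted once all CD144+ cells are known to carry it.
2. Test antibodies against extracellular epitopes on unfixed cells, including a vascular control exposed to the same digestion. An antibody to the cytoplasmic tail of CLDN5 makes every live cell appear negative.
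3. Gate live singlets and then CD144+ events. Display LEPR against CLDN5, placing each threshold with a fluorescence-minus-one control.
4. Collect LEPR+ CLDN5− cells for the endocardial map and CLDN5+ cells for a matched vascular map. Record their proportions in every batch. If LEPR is poorly resolved, take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.
5. Reserve aliquots for qPCR. Both should contain CDH5, with higher LEPR and much lower CLDN5 in the endocardial sample. Check independent markers too: ADGRG6, ART4 and TMEM108 for endocardium, and PDGFB, A2M and PREX2 for vessels.
6. Proceed to transposition if the fractions separate. Otherwise, seek other surface markers in human fetal single-cell data, examining valve, chamber and vascular clusters individually.

The expression pattern is better established than the sort, so organoid work needs its own pilot. The resulting map represents fetal-like, endocardial-enriched cells and cannot by itself identify an enhancer as specific to valve rather than chamber.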